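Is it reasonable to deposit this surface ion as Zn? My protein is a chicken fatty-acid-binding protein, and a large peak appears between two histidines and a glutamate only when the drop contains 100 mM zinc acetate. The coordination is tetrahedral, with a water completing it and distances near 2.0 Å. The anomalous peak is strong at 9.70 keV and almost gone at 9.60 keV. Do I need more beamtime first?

The salt you added is zinc, at 100 mM, and that makes this straightforward. Sites that appear with an additive cause trouble when the additive is a weak binder such as manganese. Traces of zinc from reagents or labware can then take much of the site, while the remaining manganese still gives a persuasive signal at its own edge. In your drop, the usual intruder is the intended metal, and it vastly outnumbers any trace competitor.

Your maps agree. The jump locates zinc at the site, and a substantial share of manganese, iron, cobalt, nickel or copper would have left a clear peak at 9.60 keV.

Go ahead and model Zn without another trip. Refine the occupancy, check that the B-factor is close to those of the coordinating atoms, and look for leftover difference density. Record the zinc acetate concentration and both energies in the deposition. Describe it as a site seen under these crystallization conditions, since so much zinc readily binds surface residues that may carry no metal in the animal.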